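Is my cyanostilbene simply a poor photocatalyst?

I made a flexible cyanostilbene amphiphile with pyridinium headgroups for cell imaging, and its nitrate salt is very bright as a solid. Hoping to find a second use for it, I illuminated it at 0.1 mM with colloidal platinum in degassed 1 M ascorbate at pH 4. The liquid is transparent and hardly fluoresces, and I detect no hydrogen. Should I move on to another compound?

A bright solid that goes clear and dim in molar ascorbate has probably dissolved, leaving it free to waste excitation through motion. Anion identity can matter more than salt concentration, and neither nitrate nor ascorbate is good at assembling such cations. Titrate sodium iodide into that same medium, trying around 25 mM, until fluorescence yield plateaus and microscopy shows particles. Then retest against an iodide-free vial, since platinum can still work with iodide present. Skip annealing, which can cost roughly tenfold in rate. These amounts come from another dye family, so let your titration decide.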